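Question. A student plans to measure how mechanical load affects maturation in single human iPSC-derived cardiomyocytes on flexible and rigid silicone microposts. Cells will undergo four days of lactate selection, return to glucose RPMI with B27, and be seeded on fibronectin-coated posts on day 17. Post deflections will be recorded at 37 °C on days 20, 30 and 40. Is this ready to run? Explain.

Model answer. Not quite. One maintenance medium is assumed to be harmless across three weeks and two loads. Yet a condition that looks good initially can carry a delayed cost, and if that cost grows with stress, sharing the condition between groups does not cancel it.

On polyacrylamide gels, cardiomyocytes given glucose again can lead in size and force at day 20, only to weaken and die sooner than cells kept in lactate. Stiff gels make this worse. More oxidative metabolism in lactate may be the explanation. Rigid posts also impose a high load, so the student might conclude that load alone impairs maturation when the medium contributes. This is only a suspicion, since posts differ from gels and results vary between laboratories.

The student should therefore test omitting the return to glucose, as selection medium can itself sustain cells on gels to day 40. Split a batch, keeping half in glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate. Feed both halves every two days on both post types. Choose the medium at day 40, using retention together with each cell's force relative to its own day 20 value.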